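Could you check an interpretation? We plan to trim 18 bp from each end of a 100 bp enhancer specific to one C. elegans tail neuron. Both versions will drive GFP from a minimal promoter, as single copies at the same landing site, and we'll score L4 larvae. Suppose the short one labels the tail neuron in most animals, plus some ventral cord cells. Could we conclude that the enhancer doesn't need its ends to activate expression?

Position effects would be most reviewers' first objection, but your shared landing site takes care of that comparison.

My concern is that you would be observing a piece in isolation and making a claim about the complete element. Regulatory DNA can hold activating and repressing sequences close together, and a piece cut from it may have an activity that is controlled quite differently in the original.

Your ventral cord cells hint at this. The tail neuron might light up simply as one of many cells in which the 64 bp core is active. You would then be dismissing ends that the full enhancer may depend on entirely. In worms, deleting flanks can leave expression while replacing the same bases abolishes it everywhere. The reason is unknown, and the evidence is too thin to say how common this is.

So no: you could conclude only that the core is sufficient for a broader pattern in that construct. To ask whether the ends are dispensable, keep the length at 100 bp and substitute the left 18 bp, the right 18 bp and both, alongside the three matching deletions. Score tail and cord separately. If a substitution is silent, confirm it in several independent lines beside the intact enhancer, repeat it with a second replacement sequence, and report the deletion and substitution results as separate findings.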